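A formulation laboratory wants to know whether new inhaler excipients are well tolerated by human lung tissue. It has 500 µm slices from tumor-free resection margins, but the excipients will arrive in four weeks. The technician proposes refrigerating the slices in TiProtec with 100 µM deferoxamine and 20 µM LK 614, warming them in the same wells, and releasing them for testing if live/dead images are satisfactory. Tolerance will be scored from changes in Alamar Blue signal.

**1. Which storage solution suits this schedule, and why?**

The laboratory should use TiProtec with neither deferoxamine nor LK 614. These iron chelators protect many cell types from cold injury, but lung slices stored and rewarmed with them can lose much more metabolic activity. Expect little difference at two weeks, a roughly twofold disadvantage at three, and a roughly fivefold one at four. That would leave little signal with which to detect an excipient's effect. Depletion of iron that cells need is a possible but unproven explanation.

**2. What should replace the proposed release test?**

Release should depend on metabolism after rewarming, because live/dead images can pass tissue whose membranes are intact but whose activity is very low.

First, rest fresh slices overnight in culture medium and record each donor's Alamar Blue baseline. For a pilot, randomly assign 4 mm punches from the same slice to the two formulations. Hold them at 4 °C for 28 days in 500 µL of solution with 1% penicillin/streptomycin, without replacing it. Next, warm them in that solution for three hours at 37 °C. Assay three punches per condition with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12. Finally, calculate each donor's retained percentage as 100 × (stored signal − blank) / (baseline signal − blank), and select the formulation on that basis.

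If the technician wants to keep the chelators, the pilot should include a group rewarmed without them. Whether this restores activity is unknown.

**3. What limitations remain?**

Even the better formulation will probably lose about half its starting activity, so cutting new tissue within 14 days of the excipients' arrival is preferable. The advice has a narrow evidence base and may not extend to diseased lungs or thinner slices, which makes the pilot worthwhile. It also gives no reason to remove chelators from stored hepatocytes or vessels.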